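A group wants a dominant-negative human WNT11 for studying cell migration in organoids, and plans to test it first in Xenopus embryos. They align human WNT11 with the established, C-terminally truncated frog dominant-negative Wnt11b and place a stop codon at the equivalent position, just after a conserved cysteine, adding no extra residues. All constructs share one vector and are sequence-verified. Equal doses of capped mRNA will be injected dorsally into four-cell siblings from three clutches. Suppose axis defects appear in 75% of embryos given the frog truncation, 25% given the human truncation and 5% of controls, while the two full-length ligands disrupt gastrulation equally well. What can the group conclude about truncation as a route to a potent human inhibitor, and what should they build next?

The human truncation gives defects in 25% of embryos, against 5% in controls and 75% with the frog version. The easy reading is that truncation makes a poor inhibitor of human WNT11 and that another strategy is needed. Yet only one human endpoint has been tested.

If truncation eventually yielded a potent human inhibitor, what would have misled the group? Vector differences and cloning errors are excluded, and siblings from three clutches make embryo quality an unlikely explanation. Poor recognition of frog receptors also seems unlikely, because full-length human WNT11 works, although a saturating dose could hide a modest difference.

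The weaker assumption is that matching positions in an alignment produces equivalent fragments. Wnts depend on many disulphide bonds, and a cut can strand a cysteine or expose a surface that was buried. A few terminal residues could then decide whether the fragment folds, is secreted or binds its target. The frog construct is established because it happened to work, and its endpoint need not suit a different sequence. Stopping directly after a cysteine might leave too little flanking chain for proper pairing. Equal activity of the intact ligands says nothing about this, so I consider it a real possibility.

The frog construct could also carry cloning-derived residues before its stop codon, which the existing sequence reads would show. Axis defects, meanwhile, do not establish inhibition, since excess Wnt11 disturbs gastrulation too.

The group can conclude only that this particular construct is less effective at this dose. I would next build a small, untagged series of human truncations, ending at short intervals on either side of that cysteine, and compare them with the frog standard. They should check the frog construct's actual translated end before choosing positions, and test the best candidate for rescue by titrated full-length WNT11. I am confident that abandoning truncation is premature, but only moderately confident that moving the endpoint will deliver potency.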